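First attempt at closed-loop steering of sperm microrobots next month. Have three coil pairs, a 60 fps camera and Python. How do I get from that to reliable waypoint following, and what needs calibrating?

I'd start with a constant horizontal field of about 5 mT pointed at the next waypoint. The sperm supplies the propulsion, so you mainly control heading.

First, measure field against current for each pair with a three-axis Hall probe at the sample position. Invert that 3×3 matrix to convert desired fields into currents, subtracting the background field. Use bipolar, current-controlled drivers, since resistance rises as coils warm. Then calibrate pixel size with a stage micrometer, camera-to-coil rotation with an empty magnetic tube, and latency by switching an LED in view. Check that the dish holds 37 °C under load.

Calibrate swimming speed with your working field on. Capped bull sperm can swim roughly 1.6 times as fast in it, probably because restraining the head's wobble reshapes the beat. Yours may differ, so check by switching the field on and off while following one swimmer.

In Python, threshold a small region around the robot with OpenCV, always using the newest frame. Update at 20 to 30 Hz, aiming for under 100 ms latency, and estimate direction over half a second to average out flagellar wobble. Space waypoints about 100 µm apart and advance within 20 µm. Log timestamps, positions and currents.

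Try a straight line, then a square. If the robot circles a waypoint, widen the acceptance radius. If it zigzags, check delay, and if it drifts sideways, seal the chamber before adding slow integral correction.

Debug on a simulated swimmer first, and keep a keyboard override so a tracking failure doesn't waste a good sample.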